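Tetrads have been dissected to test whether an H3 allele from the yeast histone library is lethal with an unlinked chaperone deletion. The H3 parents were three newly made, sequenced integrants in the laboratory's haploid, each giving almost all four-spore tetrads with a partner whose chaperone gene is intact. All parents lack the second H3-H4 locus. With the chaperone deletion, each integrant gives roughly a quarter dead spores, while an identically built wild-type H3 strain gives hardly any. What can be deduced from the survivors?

Dead spores are informative when meiosis otherwise delivers viable products. That premise can fail with a stock taken directly from a histone library, which may have diploidized and so form a triploid on mating, or may carry an unrelated mutation. Here the parents are independent new integrants that give healthy tetrads in control crosses. The premise holds, and ordinary tetrad analysis applies without further rebuilding.

Call the histone allele h and the deletion d. Each segregates two to two, and the second histone locus is absent throughout, so there are three kinds of tetrad to consider.

A parental ditype contains two h spores and two d spores. A tetratype contains one wild type, one h, one d and one double mutant. A nonparental ditype contains two wild types and two double mutants. If only double mutants die, these leave four, three and two colonies respectively.

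For unlinked genes, the two ditypes are equally frequent. Let each have frequency p, leaving 1 − 2p for tetratypes. The expected dead fraction is then [2p + (1 − 2p)]/4 = 1/4. The observed fraction fits, but the decisive evidence is which spores are missing. The procedure follows from that.

1. Replica plate the survivors to score the markers for h and d.
2. Infer the genotypes of missing spores from two-to-two segregation, setting aside tetrads that cannot be resolved.
3. Calculate survival for each of the four genotypes. Wild types and single mutants should nearly all live, and double mutants should be absent.
4. Examine the missing colonies' positions under a microscope to distinguish failure to germinate from arrest after several divisions. Incubate longer to catch very slow growers.
5. Tabulate each integrant separately, beside the wild-type H3 cross.

If death falls on the double mutants for all three integrants, report that the substitution is synthetically lethal with the deletion in this background and on this medium.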